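Short loss-of-heterozygosity (LOH) tracts called from diploid short-read sequencing sometimes contain calls that do not reproduce, even with about 70x depth, uniquely mapped reads and indel realignment. In tracts supported by fewer than ten SNPs, especially two or three, some SNP calls sometimes disagree with those from haploid spores of the same line. Tracts with ten or more SNPs hold up in that comparison. This happens in vegetatively propagated lines of the yeast hybrid S288c/YJM789.

Counting every run of two or three adjacent homozygous markers as a gene conversion lets doubtful calls into your event counts, rates and tract lengths. Be alert whenever you scan tens of thousands of heterozygous markers for new LOH and many of your events rest on only a few SNPs. Good depth and careful mapping are not enough to confirm them.

A possible explanation is genotyping error in the diploid. Alternatively, certain markers may map poorly in both diploids and spores. A disagreement at some SNPs does not establish that a whole tract is false, so treat short tracts as unconfirmed.

A workable remedy is to count a tract only when at least ten SNPs support it, although this is not known to be better than other filters. The cutoff counts SNPs rather than base pairs, so a tract under 100 bp can pass where markers are dense. It also discards any real event covering fewer than ten markers, so state it alongside your rates.

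To see whether this matters for your data, recount your tracts at cutoffs of two and ten SNPs. If your conclusions change, check about ten short tracts and a few longer ones, either by sequencing all four spores of a tetrad, where true LOH segregates 4:0, or by Sanger sequencing the diploid and its heterozygous ancestor. Count short tracts that are confirmed, and validate a larger sample before lowering the cutoff.

The support for ten comes from one hybrid and one calling pipeline. With another strain, species, caller or sequencing technology, do not assume that short tracts are safe. Try ten first and calibrate it against independent genotypes. Unless you have validated a lower cutoff, base your counts and rates on tracts with at least ten SNPs, and list unconfirmed shorter ones separately as candidates.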